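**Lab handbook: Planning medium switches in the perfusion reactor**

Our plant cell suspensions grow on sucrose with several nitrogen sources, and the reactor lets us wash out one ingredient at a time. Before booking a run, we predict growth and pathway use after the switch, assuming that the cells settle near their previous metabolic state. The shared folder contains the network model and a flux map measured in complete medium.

1. **Split reversible reactions in the model and map.** Production can then be counted from nonnegative fluxes.
2. **Convert the map to turnovers.** For each internal metabolite, including cofactors, sum coefficient times flux across the reactions making it. This is the essential step. Tripling an equation cuts its flux to a third, so summed flux distances, whether absolute or squared, let notation decide the route and even survival. Turnover stays constant.
3. **Close the ingredient's uptake and minimize total absolute turnover change.** Enforce steady state and all other bounds so that the answer is feasible.
4. **Fix that minimum, then minimize Σ|new flux − old flux|/old flux over previously active reactions.** Different flux patterns can share the same turnovers, so ties need breaking. Read growth from the biomass reaction.
5. **Inspect for simultaneous opposing fluxes.** They inflate turnover, so prohibit them with binary variables where necessary.
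6. **Repeat with other well-fitting maps.** The starting state can change the prediction.
7. **Compare with a measured switch.** Freedom from scaling does not establish accuracy in plant cells.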